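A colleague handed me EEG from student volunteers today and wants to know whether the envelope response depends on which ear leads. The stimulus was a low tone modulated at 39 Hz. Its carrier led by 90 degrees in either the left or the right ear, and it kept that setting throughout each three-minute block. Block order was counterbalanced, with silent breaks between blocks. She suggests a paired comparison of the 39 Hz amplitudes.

These data arise because auditory neurons lock to the envelope, producing a peak at the modulation rate. If the leading ear alternated regularly, a harmonic of the alternation response could swell that peak, and I would favor modulation near 80 Hz. Here the phase stays fixed within each block, so no such harmonic exists.

Her suggestion stands. I will cut one-second epochs, reject artifacts, average the complex spectra, and take each volunteer's 39 Hz magnitude per condition. Then I will run the paired test and report neighboring-bin noise alongside it.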